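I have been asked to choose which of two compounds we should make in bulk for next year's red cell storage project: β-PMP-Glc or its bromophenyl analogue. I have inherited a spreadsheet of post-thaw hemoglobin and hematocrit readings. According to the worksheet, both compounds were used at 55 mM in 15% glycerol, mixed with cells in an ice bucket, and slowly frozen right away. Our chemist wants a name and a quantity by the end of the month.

I can't base an order on this sheet, because the handling could have reversed the effect. At 110 mM, β-PMP-Glc beats glycerol alone by roughly 10–20 percentage points after 5–10 minutes at room temperature, yet trails it by as much after cold or no incubation. Perhaps it needs warmth to reach or cross the membrane, though that is unproven. I need fresh measurements.

First, and above all, I'll fix the exposure. I'll start with 10 minutes at room temperature, staggering additions to 300 µL samples. The timing evidence covers only one compound in one laboratory, so each candidate gets 0, 5, 10 and 30 minutes, warm and cold, with matched glycerol controls. Half an hour may already be too long.

Next I'll titrate upward and downward, around 110 mM for β-PMP-Glc and 25–35 mM for the analogue. I can't extrapolate from 55 mM, which can be harmful for the first and past the optimum for the second.

I'll nucleate at −5°C, hold five minutes, cool at 1°C/min to −40 or −50°C, and transfer to −80°C. Moving tubes earlier speeds freezing, which favors the control and can hide a benefit. Parallel tubes thawed before transfer will show where injury occurs.

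After thawing at 37°C, I'll calculate percent integrity as 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], entering hematocrit as a fraction.

I'll rank the candidates by post-thaw gain over their controls. Unfrozen cells can look healthy after exposures that reduce freezing survival, and strong ice inhibition doesn't guarantee recovery. I'll also measure methemoglobin, since intact cells can hold almost entirely oxidized hemoglobin, as happens with free para-methoxyphenol.

The winner's best concentration, multiplied by our planned volume and its molar mass, gives the quantity. Before ordering, I'll recheck the timing at our storage volume. None of this establishes survival through deglycerolization or fitness for transfusion.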